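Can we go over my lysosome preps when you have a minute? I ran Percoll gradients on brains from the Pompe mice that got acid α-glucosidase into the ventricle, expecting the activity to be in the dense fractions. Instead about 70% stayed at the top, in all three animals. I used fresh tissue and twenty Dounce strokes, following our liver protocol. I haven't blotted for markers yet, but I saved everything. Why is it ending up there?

My best bet is that the enzyme is in lysosomes that either broke or floated. Twenty strokes may rupture swollen Pompe lysosomes, releasing enzyme that stays on top. Brain also brings myelin and synaptosomes, which can trap lysosomes in light fractions. Less likely, the enzyme is still extracellular or endosomal, especially within a day of a single dose.

Run LAMP1 and hexosaminidase across your saved fractions. Hexosaminidase on top with LAMP1 deeper suggests breakage, while both on top suggests floating organelles or membranes. Blot for GAA too, since the 76 and 70 kDa forms indicate lysosomal delivery, whereas 110 kDa is precursor. If it's mostly precursor and you collected early, check GAA's timing with a pilot at 48 and 96 hours, since enzyme from the ventricle may need a couple of days to accumulate in neurons.

Next time, try eight to ten loose-pestle strokes in cold isotonic sucrose, then pellet and resuspend the organelles before loading, assaying the supernatant for leakage. Run wild-type brain alongside, and remove myelin first if intact lysosomes still float.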